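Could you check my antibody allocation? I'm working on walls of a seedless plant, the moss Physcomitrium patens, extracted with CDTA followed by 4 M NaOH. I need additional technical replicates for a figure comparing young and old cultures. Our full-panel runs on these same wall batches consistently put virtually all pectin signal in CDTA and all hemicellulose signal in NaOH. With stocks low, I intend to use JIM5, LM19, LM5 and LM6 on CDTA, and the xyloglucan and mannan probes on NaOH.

Put the four pectin antibodies on CDTA and the hemicellulose probes on NaOH, just as you propose.

That division fails when pectin stays in the wall until the alkali step. It does so in spikemosses, where even JIM5 belongs on the NaOH extract because it can still detect homogalacturonan there. Untested material also deserves a pilot on both fractions. Your full-panel runs have already answered the question for these very batches, and ready release by CDTA is expected for this moss. Repeating the empty combinations would only use up antibody.

Keep the extraction conditions as they were, and start each replicate from the same wall mass. Print young and old samples together in dilution series, with a control lacking primary antibody. Subtract background, select a dilution at which neither age is saturated, and compare the ages separately for each antibody. Average technical replicates within each wall batch, since they are not independent cultures.

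Label the figure as relative epitope signal, and state in the legend which extract was used for each probe.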